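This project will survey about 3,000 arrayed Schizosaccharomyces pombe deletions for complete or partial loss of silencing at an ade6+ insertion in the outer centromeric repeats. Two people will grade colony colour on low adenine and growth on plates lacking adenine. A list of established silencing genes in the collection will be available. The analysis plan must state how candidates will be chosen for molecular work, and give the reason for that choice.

Scoring. Four colonies per strain will be graded on both readouts from 1 (strong derepression) to 4 (wild type). Controls will be wild type, clr4Δ and sir2Δ, and the mild sir2Δ control must separate from wild type.

Rationale. Both readouts detect strong defects about equally well, but intermediate growth is richer in known silencing genes than intermediate colour. The margin is roughly fourfold, although that figure rests on little evidence. Selecting by colour nearly doubles follow-up without recovering more known genes. Why the readouts differ is unknown. Known genes are also only a proxy for true hits, so strains altered only in colour could be false leads or weak, unannotated mutants.

Calibration. We will calculate known genes divided by strains for each readout and class. The list will be extended class by class until known genes stop appearing, and must include some mild mutants.

Selection. Unless that calculation favours colour or another cut-off, all strains in growth classes 1 and 2 will proceed to RT-qPCR of native centromeric transcripts and PCR verification of the deletion.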